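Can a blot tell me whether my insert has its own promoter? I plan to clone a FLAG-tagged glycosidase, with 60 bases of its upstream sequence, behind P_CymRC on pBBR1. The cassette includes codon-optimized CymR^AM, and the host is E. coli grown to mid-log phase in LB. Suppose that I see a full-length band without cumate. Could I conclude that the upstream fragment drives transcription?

Best answer. You would be crediting all unexpected output to the new piece, on the assumption that the improved switch around it contributes nothing. But a regulator that reacts to less inducer may also repress less completely. Its background then looks just like an independent source of expression.

Here a band could come from P_CymRC escaping CymR^AM, whether or not your fragment does anything. You could end up mapping a promoter that doesn't exist, so the band alone would not support that conclusion.

The evolved substitutions, S110G and A171V, raise uninduced expression on pBBR1 enough to show on westerns, even in E. coli, and they also narrow the titration range. Revert both to Ser110 and Ala171, leaving P_CymRC and the codon optimization intact, to get the tightest tested version. Blot uninduced cultures of the two versions side by side. A band that fades on reversion points to leak through the circuit. Since even the reverted circuit is not perfectly silent, test any remaining signal by placing your fragment ahead of a promoterless reporter.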